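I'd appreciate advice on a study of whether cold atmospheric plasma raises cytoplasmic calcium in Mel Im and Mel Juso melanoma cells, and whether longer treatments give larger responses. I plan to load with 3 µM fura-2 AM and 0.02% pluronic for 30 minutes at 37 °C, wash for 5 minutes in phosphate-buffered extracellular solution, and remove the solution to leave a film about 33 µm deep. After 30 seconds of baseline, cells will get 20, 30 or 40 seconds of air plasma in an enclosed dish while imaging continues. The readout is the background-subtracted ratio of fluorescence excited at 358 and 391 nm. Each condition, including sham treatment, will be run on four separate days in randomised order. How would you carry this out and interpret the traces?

Run it as planned, and read a ratio rise above sham as increased cytoplasmic calcium. Keep the interval between draining and imaging constant, record for several minutes after treatment, and compare baseline-corrected peaks and areas across durations, using days as replicates.

Plasma damage to fura-2 is unlikely to mislead you. The dye is inside cells, shielded by abundant antioxidants, exposure is brief, and modest dye loss dims both channels and largely cancels in the ratio. Your 358 nm signal is also nearly calcium-independent, so a real response shows as falling 391 nm fluorescence with little change at 358 nm. Responses that grow from 20 to 40 seconds would support dose dependence.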